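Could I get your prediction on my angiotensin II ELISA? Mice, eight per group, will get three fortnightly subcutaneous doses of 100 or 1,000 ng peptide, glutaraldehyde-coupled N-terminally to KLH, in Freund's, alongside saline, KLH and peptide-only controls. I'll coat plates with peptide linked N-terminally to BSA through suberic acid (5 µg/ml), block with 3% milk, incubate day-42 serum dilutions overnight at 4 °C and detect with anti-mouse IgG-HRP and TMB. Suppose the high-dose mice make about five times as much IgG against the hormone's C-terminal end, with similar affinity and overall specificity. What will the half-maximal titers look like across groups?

The carrier and linker both change between vaccine and plate, so antibodies to KLH or glutaraldehyde adducts should contribute little. Could the signal come from antibodies that only recognise tethered peptide? Some might, but N-terminal coupling leaves the C-terminus exposed, as it is in free hormone. To distort the comparison, that fraction would also have to differ between doses, and you've specified similar specificity and affinity. Five times the antibody should therefore need five times the dilution to reach half-maximal signal.

Saline, KLH and the poorly immunogenic free peptide should all give background readings. Both conjugate groups should have clear titers, with the high-dose geometric mean about fivefold higher, or 0.7 log units.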